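When is a second opinion worth little?

Two drugs against the enzyme calcineurin can both leave a tolerant fungus growing, suggesting that it hardly needs the enzyme. Deleting the gene hurts much more, possibly because both drugs struggle to act inside that strain.

Two PCR assays can both find only a pet-adapted Giardia in faeces, overlooking a type able to infect people. They probably share an amplification preference, so it takes an assay with different coverage to reveal it. Each pair can fail for a single reason.

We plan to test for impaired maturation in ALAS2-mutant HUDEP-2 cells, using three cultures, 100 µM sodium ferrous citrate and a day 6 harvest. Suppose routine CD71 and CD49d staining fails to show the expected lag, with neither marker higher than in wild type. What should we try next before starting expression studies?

Again, one condition could be distorting both tests.

| Case | Agreeing tests | Suspected weakness | Outside check |
|---|---|---|---|
| Fungus | Two drugs | Incomplete inhibition | Deletion |
| Giardia | Two PCRs | Biased amplification | Complementary assay |
| Erythroblasts | Two markers | Iron loading | Morphology |

The analogy cannot supply the direction of error. It is a particular fact that heme-deficient, iron-loaded erythroblasts can lose both markers while remaining less mature, so you might abandon a useful disease model. Unlike the PCR case, adding a similar test is a poor remedy, because another marker would itself need validation.

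Turn to May-Grünwald-Giemsa cytospins. Score them blind by cell size and nuclear condensation, since heme shortage alters cytoplasmic color. Check any lag by differentiating with 1 mM 5-aminolevulinic acid, looking for more heme, more mature forms and fewer ring sideroblasts. For expression studies, use unsorted wild type harvested early enough, around day 4.5, to look no more mature than the mutant.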